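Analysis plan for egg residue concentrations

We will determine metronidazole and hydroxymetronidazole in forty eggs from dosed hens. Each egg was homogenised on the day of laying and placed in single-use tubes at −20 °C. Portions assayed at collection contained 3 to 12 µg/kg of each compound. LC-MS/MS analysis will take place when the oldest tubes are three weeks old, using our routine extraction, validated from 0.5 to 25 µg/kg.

A result taken at face value would understate the original residues if the eggs had spent weeks refrigerated, since a month at 4 °C can remove most of both compounds. These samples, however, went straight to −20 °C and will be measured within the month for which both remain stable. The collection values therefore remain a sound guide. We will thaw each tube once, use the routine extraction and calibrate in egg matrix from 0.5 to 25 µg/kg. Concentrations will be reported as measured, with storage time and temperature.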